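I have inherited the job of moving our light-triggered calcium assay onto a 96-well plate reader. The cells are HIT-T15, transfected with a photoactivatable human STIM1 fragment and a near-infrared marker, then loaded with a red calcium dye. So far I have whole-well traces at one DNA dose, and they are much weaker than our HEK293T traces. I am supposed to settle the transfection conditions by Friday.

Each well's trace sums cells carrying very different amounts of actuator, all depending on their own Orai. In this line, heavily expressing cells can respond less than faint ones. Adding DNA could therefore weaken my signal, and the reader would hide why.

I will titrate downward as well as upward, holding total DNA constant with empty vector. Beside that series goes a second, with actuator and human Orai1 on one transcript. I will read F0 before blue light and calculate (F − F0)/F0 at about 100 seconds.

DNA dose also changes how many cells are transfected, so I need sister wells under the microscope. There I will plot each cell's response and baseline against marker intensity, keeping faint and silent cells, and test the correlations two-sided. The decline is only known from one line with a non-ratiometric dye, so I cannot assume its steepness.

If Orai1 restores the bright cells and flattens the plot, I will use that construct at a modest dose. Uneven expression should then matter much less.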